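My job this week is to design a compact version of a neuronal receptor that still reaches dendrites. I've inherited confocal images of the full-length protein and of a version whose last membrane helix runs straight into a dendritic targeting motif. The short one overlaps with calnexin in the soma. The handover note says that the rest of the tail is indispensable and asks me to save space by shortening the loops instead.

Before touching the loops, I need to know whether the tail really is indispensable. A flush cut can discard the lysine or arginine that steadies the helix, causing endoplasmic reticulum (ER) retention even with a good motif. I could be keeping an entire domain for one residue.

I'll check the native boundary. If that residue is gone, I'll compare the truncation alone, with motif, with residue, and with both, plus a neutral substitution to test spacing. If only the pair rescues, the junction was probably responsible. Larger tail pieces get their own constructs, and a small tag goes on the opposite terminus.

I'll score dendritic over total signal after background subtraction, per culture, against full-length, untargeted and ER references. Dendrites contain ER too, so if the receptor is glycosylated I'll check endoglycosidase H resistance against a PNGase F digest. Then I'll remeasure everything without endogenous receptor.

This repair is known only from one receptor, where it was incomplete. Still, these few plasmids should come before any decision about what to shorten.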